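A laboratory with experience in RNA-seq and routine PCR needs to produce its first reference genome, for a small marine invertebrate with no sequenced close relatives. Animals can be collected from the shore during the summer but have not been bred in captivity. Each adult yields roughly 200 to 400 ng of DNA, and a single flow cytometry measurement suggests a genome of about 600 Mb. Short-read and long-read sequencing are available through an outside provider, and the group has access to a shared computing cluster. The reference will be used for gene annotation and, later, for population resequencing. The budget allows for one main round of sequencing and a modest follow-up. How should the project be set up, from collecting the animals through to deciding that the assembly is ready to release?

Build the reference from one adult using PacBio HiFi with a low-input library, since pooling wild animals introduces too many haplotypes. Agree on input requirements with the provider before summer. An unamplified library is preferable if the yield allows, with an amplified one as the fallback.

Collect several dozen animals from one site, hold them in filtered seawater for two days to clear their guts, and flash-freeze them individually. Keep vouchers and barcode with COI to catch cryptic species. Practise extractions on spares, aiming for clean DNA mostly above 20 kb, and repeat the flow cytometry.

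Spend the main round on about 25 to 30 Gb of HiFi (40 to 50x), plus RNA-seq from several tissues or stages of other animals. Check size and heterozygosity with GenomeScope2, assemble with hifiasm, remove leftover haplotypes with purge_dups and screen for food and symbionts with BlobToolKit. Mask repeats and annotate with BRAKER3. Use the follow-up for more HiFi if coverage falls short, or otherwise for Hi-C from spare frozen animals.

Release when assembly size agrees with the estimates, Merqury QV is around 40 or better, contig N50 approaches 1 Mb, and metazoan BUSCO is about 90% complete with under 5% duplicated. Divergent lineages can score lower, in which case high RNA-seq mapping rates are good supporting evidence. Deposit the reads, assembly and annotation together.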